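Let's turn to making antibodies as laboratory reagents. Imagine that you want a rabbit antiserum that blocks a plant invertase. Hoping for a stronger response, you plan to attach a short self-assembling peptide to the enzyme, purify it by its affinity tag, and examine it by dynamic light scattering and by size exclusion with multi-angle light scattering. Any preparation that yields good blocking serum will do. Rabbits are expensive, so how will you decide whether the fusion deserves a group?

Most people would look for particles and abandon the fusion if they saw none. The flaw is that a fusion can work without showing any. Attach a β-annulus peptide to one particular viral receptor-binding domain, and both instruments report mostly monomer, yet mice make substantially more antibody and their sera neutralize better. That fusion also leaves immobilized receptor slightly more slowly and stays longer in lymph nodes. Sizing misses all of this.

Why does it happen? Perhaps the chains assemble weakly and reversibly in tissue, or perhaps a few stable aggregates do the work. An interaction with antigen-presenting cells is another idea, so far untested. And what we know comes from that antigen in mice, so for your enzyme you must ask the rabbits.

Here is the step that matters most. If the fusion is pure, soluble and correctly folded, keep it. Write down its size, but demand no minimum. Use the affinity-purified material without trimming it to the monomer peak, or you may remove the active part.

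Next, make unfused enzyme with identical boundaries and tags, purified the same way. Match the endotoxin level, dose and adjuvant. The mouse design uses about six animals per group, which gives you a starting point. Prime, bleed, boost and bleed again, comparing titers and enzyme blocking each time. That tells you whether the peptide helps, though not how.

Could you substitute a binding assay or a quick image? Neither is an established ranking tool, and the known fusion's lymph node signal can be behind on day one and ahead on day three. Nobody has compared our selection rule with others, and it does cost animals, but it measures the serum you need.

Finally, decide. If both groups fail, hit the ceiling or scatter widely, adjust and repeat. If the results exclude a useful improvement, drop the fusion. If it clearly wins, confirm with a second batch, adopt it, and test again whenever you change the purification.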